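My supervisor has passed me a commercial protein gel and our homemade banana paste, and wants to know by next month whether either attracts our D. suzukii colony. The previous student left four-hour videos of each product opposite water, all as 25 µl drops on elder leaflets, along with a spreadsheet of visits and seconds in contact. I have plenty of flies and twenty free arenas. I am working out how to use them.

Flies will visit and sit on a moist gel with no food in it, sometimes about as much as on bait. Both products could therefore beat water in those videos without their ingredients contributing anything.

I will divide the arenas among four pairings, repeated over several days: gel against agar, banana against agar, agar against water, and gel against banana. The first two answer my supervisor. The third measures the blank's own appeal, which I should check because the evidence across strains is lacking.

For blanks, I will melt agar in water alone and set 25 µl drops without scalding the leaflets. I will try 1–2% without flies first, looking for bait-sized domes that last four hours. Sides get randomised, drinking water goes elsewhere, and dried spots still get scored.

Each pairing gets its own paired test of visits across arenas and its own contact-time model, repeated for the period before drying. I will report bait-to-agar ratios with confidence intervals. A product that only beats water goes down as unproven.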